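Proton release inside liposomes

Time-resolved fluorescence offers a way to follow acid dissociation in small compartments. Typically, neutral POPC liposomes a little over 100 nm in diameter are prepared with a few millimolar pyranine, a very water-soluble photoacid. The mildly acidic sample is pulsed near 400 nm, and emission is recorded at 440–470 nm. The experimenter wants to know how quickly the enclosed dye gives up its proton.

Expect about 5 ns⁻¹, roughly half the bulk-water rate of 9 ns⁻¹. A geometric estimate suggests little change, since most lumenal water lies far from the wall, but it assumes evenly distributed dye. Inner-leaflet lipid greatly outnumbers the dye, and even weak association could slow much of it.

To see the effect, gel-filter shortly before recording, since external dye otherwise overwhelms the signal. Fit the early decay with the instrument response included, beginning at 5 ns⁻¹ with bounds of 2 and 12 ns⁻¹, and handle the recombination tail separately. The result is an effective rate for all the enclosed dye. Run free dye and unfiltered liposomes at the same buffer and pH. Both should look bulk-like. If the filtered sample does too, suspect leakage or poor separation first.

Support for this value is thin, and binding remains an inference. Check it through anisotropy and changes in salt and loading, and remeasure for other conditions, especially anionic lipids. Questions about interfacial transfer call for a lipid-tethered probe, as trapped dye can miss surface events.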